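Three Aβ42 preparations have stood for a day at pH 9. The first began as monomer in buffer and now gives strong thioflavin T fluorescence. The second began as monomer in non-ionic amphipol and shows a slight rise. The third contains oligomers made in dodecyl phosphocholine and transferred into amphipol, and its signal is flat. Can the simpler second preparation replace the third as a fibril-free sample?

Signal scales roughly as fibril mass multiplied by dye access, so it approaches zero when either factor does. Trapping preformed oligomers can keep fibril mass negligible. Adding amphipol to monomer can leave fibrils abundant but dim, possibly through coating, although that remains unproven. Opposite states thus give nearly identical readings, and separating them requires an observation independent of dye. Image all three preparations at the same age by negative-stain electron microscopy, surveying several fields. If the second contains abundant fibrils, reject the shortcut, however low its fluorescence.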